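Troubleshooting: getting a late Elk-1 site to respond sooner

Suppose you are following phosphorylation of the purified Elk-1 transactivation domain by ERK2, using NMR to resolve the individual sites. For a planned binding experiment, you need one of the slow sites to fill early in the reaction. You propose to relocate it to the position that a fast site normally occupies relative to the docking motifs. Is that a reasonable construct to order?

A hasty verdict would reject this construct by carrying over the behaviour of a different kinase and substrate. When JNK1 acts on purified c-JUN, the order of sites downstream of the docking motif depends mainly on their local sequence. A slow threonine stays slow when the motif is brought closer, so adjusting distance accomplishes little. Even that picture varies from lab to lab, and anyone redesigning a JNK1 substrate should check it by timing the original against a version with its segments exchanged downstream of the motif.

Your reaction uses ERK2 and Elk-1. For this pair, position relative to the docking motifs governs the rates, so relocation acts on the right variable.

Keep the docking motifs intact and put the slow site at the chosen fast position. Assign its NMR signal in the new construct, then collect your normal time course with the same enzyme concentration, substrate concentration and temperature as for wild type. Read off when the site reaches half occupancy. Order the construct as proposed, and refine the timing through placement.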